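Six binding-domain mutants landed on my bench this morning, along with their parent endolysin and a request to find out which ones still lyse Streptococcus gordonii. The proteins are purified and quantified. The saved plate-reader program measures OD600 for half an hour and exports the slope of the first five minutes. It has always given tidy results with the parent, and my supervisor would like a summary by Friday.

That program was built around a fast enzyme. A weakened one might do nothing visible for an hour or more and then clear the well, yet its exported slope would be zero. So the main change is to book the reader for at least three hours, with room to overrun. That duration is only loosely established, and I'll trim it once I've watched the slowest mutant finish.

Lag shifts with dose, so I'll match concentrations. I'll start at roughly OD 0.6, read once a minute, shake at five-minute intervals and carry cells without enzyme throughout.

Once their decay is corrected for, completed curves go into OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. A1 and A2 are the top and bottom, t0 is the halfway time, and τ is the width. Friday's table needs one column for lag, t0 − 2τ, and another for maximum rate, (A1 − A2)/(4τ). If the parent drops instantly, I'll take its steepest slope and call its lag unresolved. Viable counts at one and three hours, each against untreated cells, will show whether killing is merely late.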